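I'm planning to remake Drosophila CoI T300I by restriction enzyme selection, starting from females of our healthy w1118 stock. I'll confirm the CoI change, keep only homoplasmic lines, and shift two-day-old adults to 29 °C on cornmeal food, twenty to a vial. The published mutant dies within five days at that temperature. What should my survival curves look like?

You would be borrowing a prediction from flies that share your mutation but may differ along the rest of the same DNA molecule. A mutation's effect can depend on a second variant that does nothing noticeable alone. Neither a healthy starting stock nor a correct sequence at the target tells you whether that partner is present.

Your w1118 females will supply all the remaining mitochondrial genes, and in this case the partner is known. T300I kills at 29 °C when residue 109 of CoIII is leucine. With proline there, lifespan, climbing and ATP are essentially normal. Most stocks have proline, including the w1118 that has been tested, so your curves will probably resemble the controls. You could easily mistake that for a failure to reproduce the paper.

Before counting on either outcome, sequence your own culture's mitochondrial coding region and compare it with the original mutant's. If it encodes proline, choose another donor, ideally the original maternal lineage, that is homoplasmic for leucine 109. Use females of that lineage in every cross and bring in transgenes through males. Once both sites are confirmed in the recovered lines, you can expect death within five days, and a small pilot should show it.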